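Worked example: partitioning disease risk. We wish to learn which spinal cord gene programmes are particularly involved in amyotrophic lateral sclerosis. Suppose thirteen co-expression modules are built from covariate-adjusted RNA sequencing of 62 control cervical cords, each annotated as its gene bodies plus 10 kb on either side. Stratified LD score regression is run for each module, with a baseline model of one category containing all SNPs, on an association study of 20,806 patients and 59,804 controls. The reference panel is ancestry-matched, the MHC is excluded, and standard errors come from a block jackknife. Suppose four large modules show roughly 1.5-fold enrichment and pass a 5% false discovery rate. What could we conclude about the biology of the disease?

Let's ask what the 1.5-fold is measured against. Our baseline treats all SNPs alike, so we are comparing SNPs in and around expressed genes with the genome-wide average, which includes vast intergenic stretches. Gene neighbourhoods are richer in coding sequence, promoters, enhancers and conserved bases, and these carry extra heritability for almost any polygenic trait. With nothing else in the model, each module gets credit for them.

Could that supply the whole effect? Generic enrichment around expressed genes is roughly of this size, so it easily could. Large modules also have the smallest standard errors, so we would expect them to pass first even if all thirteen were equally enriched. Ancestry matching, MHC exclusion, the jackknife and false discovery control leave this bias untouched.

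We can therefore conclude that these regions carry more ALS heritability than average SNPs, but we cannot say that the four programmes are particularly involved. Generic gene enrichment is the likeliest reading. We should rerun with the full baseline-LD model plus an annotation of all genes expressed in these cords, using the same windows, and test each module's conditional coefficient. Random gene sets matched for length and expression, and unrelated traits, would then help establish specificity.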